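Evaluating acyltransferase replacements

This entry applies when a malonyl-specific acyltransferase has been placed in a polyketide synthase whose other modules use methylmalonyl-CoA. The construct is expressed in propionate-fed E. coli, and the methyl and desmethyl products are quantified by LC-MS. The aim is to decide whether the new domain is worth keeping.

Raise the malonyl-CoA supply before rejecting any domain.

1. Use a host expressing matC and matB, because malonate needs importing and activating.
2. Induce with 20 mM each of neutralized sodium malonate and propionate present. With propionate alone, malonyl-CoA is so scarce that working swaps can yield mainly methyl product.
3. Include controls lacking the genes, the malonate or both, to establish what causes any gain in desmethyl titre.
4. Score the supplemented cultures, since ratios can change over a hundredfold, though not necessarily for every domain. Log propionate-only tests as undetermined.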